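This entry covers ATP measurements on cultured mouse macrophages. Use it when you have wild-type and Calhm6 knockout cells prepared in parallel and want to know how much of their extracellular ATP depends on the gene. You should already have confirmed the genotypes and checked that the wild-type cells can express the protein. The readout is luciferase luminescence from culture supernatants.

1. Seed 150,000 resting cells per well in 48-well plates. Keep densities equal, because cell contact may influence release.
2. Keep normal calcium and magnesium in the medium. The quick chelation used for CALHM1 produces no detectable CALHM6 signal, however strong the expression, probably because CALHM6 must first be recruited from inside the cell.
3. Stimulate with 50 µg/ml poly(I:C) and 100 ng/ml LPS, adding 1 mM ARL 67156 at the same moment so that slowly released ATP is protected. Give baseline wells of both genotypes only the inhibitor.
4. Wait three hours at 37°C. Do not wash or feed, since the signal is accumulating in that medium.
5. Read supernatants against standards made in matching medium. Use the nanomolar range, because the signal is small.
6. Subtract each genotype's baseline, then subtract the knockout increase from the wild-type increase to remove unrelated release.
7. Measure LDH and three-hour recovery of added ATP, since lysis inflates readings and serum can lower them.

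These settings have limited support and are not optimized, so check the timing in your cells.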